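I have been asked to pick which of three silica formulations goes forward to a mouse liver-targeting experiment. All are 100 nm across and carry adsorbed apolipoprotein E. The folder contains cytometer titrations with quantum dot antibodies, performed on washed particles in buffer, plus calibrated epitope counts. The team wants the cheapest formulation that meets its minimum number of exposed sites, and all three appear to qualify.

My choice depends on sites exposed in plasma, and nobody has measured those. In 50% plasma I should expect only about 5–10% of the buffer count, even with free apolipoprotein E removed. Loosely associated proteins probably get in the way. All three could therefore miss the minimum.

I cannot simply divide by twenty, since that factor comes from a handful of systems. I will titrate each formulation in buffer and depleted 50% mouse plasma, agitate for an hour at 37 °C and acquire unwashed. Lone particles scatter too weakly, so I will raise their concentration until groups stand clear of the probe-only blank, then lock concentration and settings. Background-subtracted Hill plateaus, calibrated against fluorimetry, will give approximate counts.

I also need to know whether plasma strips the coating. One aliquot gets plasma, a wash and labelling in buffer. Another gets labelling, a wash and then plasma. Full signal in both points to obstructed binding, and a residual-target assay checks for competition.

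I will choose on the plasma counts, remembering that antibody access does not establish liver uptake.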